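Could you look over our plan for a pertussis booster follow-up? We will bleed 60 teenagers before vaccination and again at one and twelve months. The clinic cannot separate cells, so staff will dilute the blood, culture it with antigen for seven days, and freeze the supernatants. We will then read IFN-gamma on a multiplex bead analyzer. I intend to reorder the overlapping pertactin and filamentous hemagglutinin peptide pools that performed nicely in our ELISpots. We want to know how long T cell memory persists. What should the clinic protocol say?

Buy both antigens as recombinant proteins for the clinic cultures, and save the pools for ELISpot. A day-seven signal needs continued stimulation of dividing cells, and blood proteases probably clear short peptides too early. Teenagers with good memory could therefore appear to have none. A bead analyzer cannot recover cytokine that was never made.

1. Pilot before enrolling. This effect rests on limited evidence, laboratories disagree about it, and degradation is an unproven explanation. Test a known antigen as protein and as peptides, both overnight and for seven days, in sensitized and unexposed donors. For pertussis, unexposed people are scarce, so another antigen may suit this check better. Peptide responses that appear only overnight point to a format artifact.

2. Specify low endotoxin, since contamination can inflate protein responses. Exposure in EU/mL equals EU/mg multiplied by µg/mL and divided by 1,000. As a precaution, stay below about 0.1 EU/mL, which means under 20 EU/mg at your working dose.

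3. Dilute blood 1:5 in RPMI with glutamine. Combine 100 µL with 100 µL of protein at 10 µg/mL, giving 1:10 blood and 5 µg/mL antigen. Confirm that this works in your 96-well plates, because experience comes from 1 mL cultures.

4. Give every sample wells with medium, mitogen, a known protein antigen, and an irrelevant protein manufactured like your test proteins. Mitogen will work even if an antigen has degraded.

5. Incubate for seven days at 37°C in 5% CO₂, collect the supernatants, and subtract the matching medium value.

6. Set positivity thresholds using unexposed donors where you can find them. Their responses to protein suggest contamination or cross-reactivity.

Keep one format across all visits. If protein is unobtainable, move to overnight whole blood, accepting that it favors circulating effector cells. Adding more peptide, or topping it up, is an untested fix.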